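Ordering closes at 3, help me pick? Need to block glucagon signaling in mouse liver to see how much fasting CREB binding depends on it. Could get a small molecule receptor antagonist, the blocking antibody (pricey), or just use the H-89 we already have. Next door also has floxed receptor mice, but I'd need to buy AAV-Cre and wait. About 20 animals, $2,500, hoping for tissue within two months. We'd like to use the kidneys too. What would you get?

I'd get the blocking antibody, provided the quote fits and it's validated in mice. It's selective, and one injection covers the whole fast. At a typical 10 mg/kg, ten 25 g mice need 2.5 mg, so order about 4 mg plus isotype control.

Inject 24 to 48 hours before fasting, and use five mice each for fed and fasted, with antibody or control. Harvest at the same time of day. Lower glucose and raised plasma glucagon and amino acids will confirm blockade. Measure phospho-CREB or CRTC2 too, since total CREB occupancy may barely change with fasting.

The antibody also blocks kidney glucagon receptors, which is useful if you're asking the same question there. If you need kidney receptors intact, choose the floxed mice with AAV8-TBG-Cre, about 1e11 genome copies each, and a control vector. Deletion takes two to three weeks, so it fits if the mice and virus are available now, though the kidneys will see very high glucagon.

If the antibody is too expensive, order a small molecule with published mouse dosing that covers your fast. Skip H-89, which hits too many kinases and can't tell you the signal came from glucagon.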